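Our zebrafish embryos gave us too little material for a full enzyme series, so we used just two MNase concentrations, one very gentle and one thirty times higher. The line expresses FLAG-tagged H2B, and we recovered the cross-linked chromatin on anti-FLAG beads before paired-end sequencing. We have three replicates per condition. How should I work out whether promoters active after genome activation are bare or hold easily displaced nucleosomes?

Fragile nucleosomes yield mostly sub-nucleosomal DNA even after very gentle digestion. They therefore drop out of nucleosome-sized tracks and are swamped in all-size tracks, making their promoters look bare. Your histone pull-down lets you attribute short fragments to histone-containing particles, and a thirtyfold range is enough.

Pool consistent replicates within each concentration. Divide fragments into under 140 bp and 140–200 bp, then calculate counts per million (CPM) within each class. Use the gentle digest's short fragments to call positions. Retain those with five or more fragments that either miss ordinary nucleosomes or show at least fourfold more short than long CPM there.

With short-fragment CPM, calculate the slope as log2[(heavy + p)/(gentle + p)] / log2(30), where p is the median of sample medians. Remove the GC trend, and look for strongly negative scores within 200 bp upstream of start sites.

Evidence outside flies and yeast is thin, so confirm that these peaks occupy mononucleosomal troughs and fade in the heavy digest. With scarce material, an uncalled promoter may simply be undersampled.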